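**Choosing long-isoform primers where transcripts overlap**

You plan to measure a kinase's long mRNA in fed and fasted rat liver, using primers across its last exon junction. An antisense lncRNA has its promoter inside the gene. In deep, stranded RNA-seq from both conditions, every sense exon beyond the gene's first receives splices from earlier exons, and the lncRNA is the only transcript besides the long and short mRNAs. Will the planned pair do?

**When to suspect trouble.** Distal primers lose specificity when a second sense RNA carries the same exons. This happens at Trdn in mouse heart, where such an RNA starts beside an internal antisense promoter. Its signature is a new first exon that splices into later host exons while receiving nothing from earlier ones.

**What applies here.** Your stranded data are deep, come from the relevant tissue and conditions, and contain no such exon. An antisense promoter alone is no reason to redesign. The lncRNA is transcribed and processed from the opposite strand, so it lacks the host's splice junction. The short mRNA ends too early to contribute, provided your chosen junction lies beyond its terminal exon.

**Action.** Place one primer across the junction as usual. Confirm a single product of the expected size, measure efficiency with a dilution series, and include no-template and no-reverse-transcriptase controls. Normalize to reference genes that stay stable during fasting. Use the planned pair, and report its signal as the long mRNA.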